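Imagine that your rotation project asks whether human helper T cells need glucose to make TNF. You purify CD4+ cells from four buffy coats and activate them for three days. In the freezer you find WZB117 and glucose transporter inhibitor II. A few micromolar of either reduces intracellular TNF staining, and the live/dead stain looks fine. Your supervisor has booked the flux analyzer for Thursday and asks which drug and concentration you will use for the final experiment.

Most of you would choose the lowest dose that works and trust the mitochondria to compensate. But in these cells WZB117 can reduce respiration from 1 µM, whereas glycolysis stops only near 100 µM. Inhibitor II can also lower respiration before its block is complete, and may raise it at low doses. The evidence comes from brief, serum-free assays, and laboratories differ, so use Thursday to check.

First, record the baseline oxygen consumption rate, OCR, and extracellular acidification rate, ECAR, in glucose-free medium with glutamine.

Second, inject vehicle or each drug at 1, 5, 12.5, 25, 50 and 100 µM into separate wells, and record for about 25 minutes. This is the crucial interval. With no glucose outside the cells, a falling OCR points to some other action of the drug, although it does not prove a direct mitochondrial target.

Third, inject glucose to 1 g/L, then 2-deoxyglucose to 4.5 g/L, which should reverse the ECAR rise. Always compare wells at matching times, because glucose itself lowers OCR through the Crabtree effect.

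Fourth, do the arithmetic. Glycolytic inhibition equals 1 − ΔECAR(drug)/ΔECAR(vehicle), where ΔECAR is the rise after glucose. Retained respiration equals OCR just before glucose over baseline OCR, divided by the same ratio for vehicle.

Fifth, keep a dose only if glycolysis is strongly inhibited while respiration and viability stay within vehicle variation across your donors. Confirm this with the medium and exposure time of your TNF assay, since serum and glucose may shift potency and long exposures can be toxic.

Sixth, be ready for every dose to fail, especially with WZB117. You then describe the drug as inhibiting both pathways and answer your question by glucose withdrawal and add-back, or with galactose. Any replacement drug faces the same screen.

Finally, dose a respiratory inhibitor to match the OCR drop. If TNF falls similarly, reduced respiration alone could explain your original staining.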